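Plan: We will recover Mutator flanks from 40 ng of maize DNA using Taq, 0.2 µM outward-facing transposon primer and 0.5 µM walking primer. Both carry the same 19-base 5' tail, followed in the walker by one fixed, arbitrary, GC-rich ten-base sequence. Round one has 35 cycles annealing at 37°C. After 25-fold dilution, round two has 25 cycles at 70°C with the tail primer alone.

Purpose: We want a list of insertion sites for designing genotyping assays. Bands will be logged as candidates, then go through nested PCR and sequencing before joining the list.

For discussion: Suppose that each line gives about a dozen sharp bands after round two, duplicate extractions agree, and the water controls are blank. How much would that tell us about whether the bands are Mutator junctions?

Our walking primer can make a product without any help from Mutator. At 37°C, its GC-rich ten-base end should bind many sites in maize, including imperfect ones. Wherever two sites face each other within a few kilobases, we get a fragment with the tail at both ends. That is essentially a RAPD reaction, and about a dozen sharp bands is just what we would expect from one.

The number of permissive cycles makes this worse. One or a few would let the walker land beside a transposon. Running 35 gives it repeated chances to land elsewhere and amplifies those products exponentially, with the walker at two and a half times the concentration of the transposon primer. The later cycles may well reduce the share of real junctions, and the transposon primer can also misprime at that temperature.

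Round two cannot sort this out. Annealing at 70°C demands a good match to the tail, but wanted and unwanted products all have one, and the 25-fold dilution reduces them equally. Their complementary ends can fold into panhandles that suppress short fragments, but true junctions have the same ends and gain no advantage.

Blank water controls argue against reagent contamination and primer-only products, while agreement between extractions argues against chance amplification. Neither addresses priming at fixed genomic sites, which requires maize DNA and should be reproducible. Even differences between lines could be ordinary sequence polymorphism. A dozen is also a plausible number of Mutator junctions, so the count cannot separate the explanations.

Nested PCR and sequencing should keep false bands off our final list, provided we require the transposon end beyond the nested primer, joined to flanking DNA. Our main risk is therefore spending weeks on candidates that yield few insertions.

We can be confident that the proposed result would tell us very little about band identity, and we suspect many bands would be walker-only products, though we cannot say how many. Before logging candidates, we should take a few lines through both rounds with and without the transposon primer and run them side by side. Only bands that depend on that primer should go forward, and if the patterns largely match, we should redesign round one.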